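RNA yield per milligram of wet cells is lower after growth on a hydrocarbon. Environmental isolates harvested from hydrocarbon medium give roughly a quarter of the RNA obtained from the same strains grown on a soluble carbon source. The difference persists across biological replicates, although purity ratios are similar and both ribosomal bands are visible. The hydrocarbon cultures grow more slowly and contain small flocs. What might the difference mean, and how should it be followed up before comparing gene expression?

The likeliest explanation is physiological: slowly growing cells contain fewer ribosomes, and most RNA is ribosomal, so a fourfold drop is plausible. Wet weight may exaggerate it, because flocs carry extracellular polymer, water and residual hydrocarbon. Flocculated cells may also lyse less completely. Similar purity and visible ribosomal bands argue against major contamination or degradation, but say nothing about recovery.

To separate these, split samples from each condition and express RNA yield per unit of total protein, measured after hot alkaline lysis of washed cells. If the gap shrinks, wet weight was misleading. Then bead beat the extraction debris with 0.1 mm beads and extract again. Substantial extra RNA from the hydrocarbon samples indicates incomplete lysis and calls for stronger disruption in both conditions. A gap that survives both checks is probably biological.

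Lower yield does not itself prevent an expression comparison. Harvest both cultures in active growth, stabilise them immediately, extract identically and reverse transcribe equal amounts of DNase-treated RNA. Normalise to two or three reference genes shown to be stable across the conditions, avoiding 16S rRNA because it tracks growth rate.

Ideally, include a soluble substrate that supports similarly slow growth, which helps distinguish a response to the hydrocarbon from the general effects of growing slowly.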